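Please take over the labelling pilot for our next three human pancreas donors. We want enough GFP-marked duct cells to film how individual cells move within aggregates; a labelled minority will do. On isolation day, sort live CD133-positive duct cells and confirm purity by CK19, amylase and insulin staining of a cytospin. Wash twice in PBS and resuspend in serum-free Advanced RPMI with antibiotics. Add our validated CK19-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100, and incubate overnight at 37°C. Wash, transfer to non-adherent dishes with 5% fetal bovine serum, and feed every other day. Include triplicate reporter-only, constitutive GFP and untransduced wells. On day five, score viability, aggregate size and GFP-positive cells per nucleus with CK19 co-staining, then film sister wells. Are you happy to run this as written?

For a cell to appear in the film, it has to survive sorting, receive both viruses, remove the stop cassette and join an aggregate, so I am looking for where too many might drop out.

At infection, residual digestive enzymes or serum antibodies could interfere, but sorting, two washes and serum-free medium should leave little of either. Freshly dissociated cells also expose receptors that intact epithelial junctions would conceal. Needing two viruses reduces the labelled fraction, and primary duct cells may transduce unevenly. That would matter if every cell had to be traced, but scattered green cells are easier to follow, and a minority is all you need.

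Next I consider physical losses. Some cells could stick to the overnight vessel or disappear in the wash, although freshly sorted cells should attach weakly without serum or added matrix. Others may die from detachment or the combined viral dose, and purified duct cells may form only small aggregates. These are reasonable things for a pilot to measure. Viability and aggregate size in the untransduced wells will help separate culture problems from viral toxicity, while constitutive GFP will help distinguish poor entry from poor recombination.

Could the signal end up in the wrong cells? Acinar cells can switch on CK19 in culture, so day-five staining alone would not establish duct origin. Here, however, the cells are sorted and checked for amylase and insulin on isolation day, before that change develops. Reporter-only wells will reveal leaky expression. Adenoviral DNA does not integrate, but adult duct cells should divide little under these conditions, so I expect GFP to persist through day five. Filming sister wells also means that fixation for staining costs none of the cells to be tracked.

I am happy to run this as written. I am reasonably confident that the risk of too few or wrongly identified labelled cells is low for this purpose, and the existing controls should explain a poor result from any one donor.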